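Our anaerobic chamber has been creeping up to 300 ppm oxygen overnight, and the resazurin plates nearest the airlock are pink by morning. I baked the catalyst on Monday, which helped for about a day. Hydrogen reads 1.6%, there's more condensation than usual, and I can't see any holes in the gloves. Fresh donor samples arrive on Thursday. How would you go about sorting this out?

My best bet is too little hydrogen, compounded by a damp catalyst, which would explain why baking helped only briefly. The pink plates also make an airlock leak worth checking.

1. Today, check the cylinder's pressure and composition, then purge with your usual 5% hydrogen mix until the chamber reads 2.5 to 3.5%. Stay below 4%.

2. Bake the catalyst again at the manufacturer's setting, replace or regenerate the desiccant, and remove open liquids and old cultures. Order a spare catalyst now.

3. Test for leaks tonight. If it's a vinyl chamber, inflate it, shut off the gas and look for sagging by morning. Check door seals, cuffs and ports with a hydrogen sniffer or soapy water, and see whether the airlock holds vacuum. Clean, reseat or replace suspect gaskets.

4. Read the gases tomorrow. Lost pressure means a leak, whereas oxygen lingering despite steady pressure and adequate hydrogen points to the catalyst or its fan. Sulphide poisoning may not bake out, so fit the spare and add activated charcoal.

By Wednesday, you want under about 20 ppm overnight and colourless plates, with Thursday's media reducing for at least 24 hours. Reduce a backup set in jars with sachets. If the chamber still drifts, borrow another, or process samples just after purging and incubate in the jars.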